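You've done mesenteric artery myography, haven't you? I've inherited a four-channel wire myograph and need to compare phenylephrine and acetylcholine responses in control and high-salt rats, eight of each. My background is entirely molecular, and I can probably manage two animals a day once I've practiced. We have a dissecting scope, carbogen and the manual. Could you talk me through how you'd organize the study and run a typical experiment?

I haven't any hands-on experience, but this is the standard approach. Practice on spare tissue, then run one rat per group daily, alternating order.

1. Dissect third-order arteries in cold Krebs without stretching them.
2. Mount four 2 mm rings on 40 µm wires, sparing the endothelium.
3. Equilibrate for 30 minutes at 37°C with carbogen, then normalize to 90% of the circumference at 100 mmHg.
4. Contract twice with 60 mM potassium, washing between.
5. Add phenylephrine cumulatively, from 1 nM to 30 µM.
6. Wash, rest 30 minutes, preconstrict to 70 to 80% of maximum, and add acetylcholine from 1 nM to 10 µM.

Compare pEC50 and maxima, averaging rings within each rat. Expect over 80% relaxation in practice controls, but don't exclude poorly relaxing high-salt rings, since that may be your result.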